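Catalase treatment is meant to reveal how much of honey's antibacterial power depends on peroxide, which catalase destroys. Yet it somehow also eases inhibition by another ingredient, methylglyoxal. Counting all the lost activity as peroxide can therefore overestimate it.

A CDK4 inhibitor is meant to halt cell division and lower proliferation proteins. At high doses several rebound, probably because related enzymes are hit and cells stop at a stage rich in those proteins, disguising the suppression. One readout can thus sum two actions, which may reinforce or offset each other.

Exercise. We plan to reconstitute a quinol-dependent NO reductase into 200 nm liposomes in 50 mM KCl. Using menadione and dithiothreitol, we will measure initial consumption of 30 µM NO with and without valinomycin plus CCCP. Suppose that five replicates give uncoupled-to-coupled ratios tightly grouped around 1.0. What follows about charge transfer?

Solution. This ratio also pools all the actions of a treatment. As is suspected for the CDK4 inhibitor, they can conflict: removing the gradient accelerates turnover, while valinomycin can inhibit the reductase directly. Losing 30% of activity turns a true 1.4 into about 1.0, falsely suggesting electroneutrality however close the replicates.

Before concluding anything, test the ionophores singly and together against solvent on detergent-solubilised enzyme. Repeat with fresh liposomes and a non-inhibitory protonophore by itself, initially 10 µM CCCP. Take slopes from separate traces at an identical NO concentration near 5–10 µM, because substrate inhibition at 30 µM can fall mainly on the uncoupled rate.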